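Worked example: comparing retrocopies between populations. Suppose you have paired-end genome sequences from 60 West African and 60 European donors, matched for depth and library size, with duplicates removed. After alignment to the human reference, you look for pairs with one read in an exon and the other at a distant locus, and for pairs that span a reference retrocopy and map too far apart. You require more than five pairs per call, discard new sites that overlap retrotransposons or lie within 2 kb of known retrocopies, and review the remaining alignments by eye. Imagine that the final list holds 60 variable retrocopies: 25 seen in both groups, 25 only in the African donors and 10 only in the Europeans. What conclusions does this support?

Paired reads come from the ends of one short fragment. An exon read whose mate maps far away therefore marks a copy inserted there, while an overstretched pair across a reference retrocopy marks its absence.

Could misalignment among similar sequences have invented much of the list? A false call would need at least six independent pairs to agree and then survive inspection, and new sites in the likeliest trouble spots have been discarded. An odd error may remain, but wholesale error is implausible, and both groups were processed alike.

The list supports the conclusion that people differ in which retrocopies they carry, and that much of this variation, 25 of 60 variants, is shared between the groups. The African donors show 50 variants against 35 in the Europeans. With matched sampling, that excess fits greater African genetic diversity and the bottleneck during migration out of Africa, without requiring selection. Variants seen in only one group may still occur at low frequency in the other, and the strict filters make 60 a conservative count.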